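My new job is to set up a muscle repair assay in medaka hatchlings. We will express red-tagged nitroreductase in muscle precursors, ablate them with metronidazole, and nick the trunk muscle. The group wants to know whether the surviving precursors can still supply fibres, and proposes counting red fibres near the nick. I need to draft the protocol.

The usual approach treats every red fibre as a precursor's work, but label can arrive without lasting repair. In larval zebrafish, wounding after pax7b NTR-mCherry ablation turns fibres transiently red and inflates the count by an unknown amount. That does not establish the same behaviour in medaka, but it gives me good reason to look. I must look in the ablated, wounded animals, since neither vehicle nor unwounded zebrafish reveal it.

I will image the same muscle segments in 3D at constant settings before the nick, about two hours later, and at one and two days, continuing if medaka repair proves slower. Vehicle hatchlings will tell me when new label normally appears. Fibres that are red from the start will not count as new. Any that light up early and fade will be tallied apart, with totals given both ways. If early label stays, I will try frames about ten minutes apart to look for real fusion.

I will credit the surviving precursors only with fibres whose label is both new and lasting.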